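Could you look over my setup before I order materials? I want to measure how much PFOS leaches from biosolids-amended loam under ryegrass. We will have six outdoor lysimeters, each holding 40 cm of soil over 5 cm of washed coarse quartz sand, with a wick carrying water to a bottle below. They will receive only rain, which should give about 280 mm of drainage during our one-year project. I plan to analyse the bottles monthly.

Most people would flush PFOS through the sand and accept good recovery. However, once sand drains, its air-water interfaces retain PFOS. Each centimetre can delay breakthrough by roughly 65 mm of drainage, so your bed could need 325 mm, more than your whole year. That estimate could be wrong severalfold.

Rest the soil on fine stainless mesh over a perforated plate instead. This design is unvalidated, so compare PFOS with bromide under unsaturated flow at realistic rates. Afterwards, extract everything beneath the soil, including pore water, for your mass balance.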